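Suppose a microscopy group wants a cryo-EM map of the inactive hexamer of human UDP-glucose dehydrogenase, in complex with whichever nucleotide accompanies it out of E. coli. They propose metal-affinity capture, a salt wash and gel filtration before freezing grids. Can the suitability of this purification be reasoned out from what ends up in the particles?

Each particle image records a hexamer and whatever stayed bound during purification. In E. coli, this enzyme picks up UDP-4-keto-xylose, which holds it inactive. Salt and gel filtration do not dislodge that inhibitor, so about three quarters of the purified subunits contain it.

For kinetics, this means a lag and raised apparent Km values, and calls for an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Here the inhibited complex is the subject, and stripping would dismantle it. It follows that the group should purify exactly as proposed.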